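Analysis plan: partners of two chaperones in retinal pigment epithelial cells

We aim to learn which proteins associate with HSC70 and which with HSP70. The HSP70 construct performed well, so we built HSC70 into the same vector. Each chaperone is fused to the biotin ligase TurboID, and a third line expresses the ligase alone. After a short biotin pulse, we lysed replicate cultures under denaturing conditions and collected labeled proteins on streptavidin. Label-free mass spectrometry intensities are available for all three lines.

We considered whether sharing a vector could disadvantage HSC70. That risk arises in ubiquitin-activated interaction traps, where wild-type ubiquitin fused to HSC70 can erase nearly all its hits while sparing those of HSP70. Chains built on lysine 48 probably send the fusion to the proteasome, so such traps are built with K48R ubiquitin. Our baits carry a biotin ligase and no fused ubiquitin. We will therefore keep the constructs and run the standard analysis.

1. We will confirm comparable bait expression and biotinylation by blot.
2. We will log-transform and normalize the intensities, treating missing values consistently across lines.
3. For each protein, we will calculate enrichment as mean log2 intensity with the bait minus mean log2 intensity with the ligase alone.
4. We will apply moderated t-tests and control the false discovery rate at 5%.
5. We will check for known co-chaperones, then test enriched proteins directly between the two baits.

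Reproducible differences will be reported as differences in proximity, and the strongest will go forward to binding assays.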